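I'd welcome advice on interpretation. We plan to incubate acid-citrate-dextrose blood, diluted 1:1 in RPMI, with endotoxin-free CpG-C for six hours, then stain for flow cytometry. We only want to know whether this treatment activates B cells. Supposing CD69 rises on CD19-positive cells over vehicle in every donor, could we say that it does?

Endotoxin would be the standard objection, but your reagent is free of it. You are also taking a stimulus characterised in purified cells into whole blood, where responses can change. In this format, the oligonucleotides CpG-C and ORN-8L can induce mainly IL-1/NF-κB genes without interferon, although the small molecules R837 and R848 induce interferon signatures. Reports are mixed, so you would need a blood pilot before making any interferon claim.

That shift misleads only when a conclusion depends on which cytokine program ran. Yours rests on B-cell activation, measured directly in the sample you care about, and would hold with or without interferon. Go ahead, compare each donor with their vehicle well, and report a consistent rise as B-cell activation.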